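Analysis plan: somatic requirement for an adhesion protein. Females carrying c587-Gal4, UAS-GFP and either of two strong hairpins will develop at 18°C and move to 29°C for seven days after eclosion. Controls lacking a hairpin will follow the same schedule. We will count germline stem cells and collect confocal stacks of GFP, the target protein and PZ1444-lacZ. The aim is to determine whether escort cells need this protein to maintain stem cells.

Cap cells will be treated as probably depleted, together with escort and early follicle cells, unless target staining shows otherwise. Defining the affected region by GFP would risk omitting them, since RNAi can act where the reporter is undetectable and development at 18°C does not reliably protect them.

Cells will be classified by PZ1444, shape and location with the GFP channel hidden. For each type, we will calculate:

Fraction remaining = (knockdown intensity − background) / (control intensity − background).

Germ cells will serve as the staining reference if they express the target. Cap cells will not be used for normalization. Terminal filament cells will be listed as presumably unaffected until measured.

Because prior support is sparse and qualitative, we specify no expected percentage reduction. Both hairpins will be scored at day seven and before the shift, to detect loss already under way.

If cap cell signal falls, we will assign the phenotype to the depleted somatic populations jointly. An escort-specific conclusion will require a second driver or cell-specific rescue, verified by antibody staining.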